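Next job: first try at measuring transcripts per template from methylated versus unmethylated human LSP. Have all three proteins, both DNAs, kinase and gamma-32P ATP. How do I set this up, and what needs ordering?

I'd use a run-off assay primed with a 5′-labeled trinucleotide. Each labeled transcript then carries one phosphate of known specific activity, so counts convert directly to moles. Order the HPLC-purified RNA trimer 5′-AAA-3′ with a 5′ hydroxyl, matching LSP +1 to +3. Although it looks prone to slipping, pAAA primes efficiently and specifically. Avoid pAA, which slips or forms dead-end pAAG, and pAAG itself, which primes poorly even though its G looks like an anchor. You'll also need ultrapure NTPs, RNase inhibitor, RNase-free BSA, size markers and urea gel supplies.

Kinase the trimer, heat-inactivate the enzyme, and mix with cold trimer, ideally ordered 5′-phosphorylated to match. Avoid ordinary spin columns, which retain something this small. Both templates should be linear, with identical ends, and quantified side by side. Ideally the control is mock-methylated, and you've confirmed methylation by a sensitive digest or bisulfite sequencing.

Start with 20 µL containing 20 nM DNA, 50 to 100 nM each of POLRMT and TFB2M, and about 50 nM TFAM in 25 mM Tris pH 8, 10 mM MgCl2, 50 mM NaCl, 1 mM DTT and 0.1 mg/mL BSA. Preincubate for five minutes at 32 °C with 20 to 100 µM trimer, then add 100 µM NTPs. Stop aliquots at 5, 10, 20 and 30 minutes in formamide/EDTA. Include a no-polymerase control, and titrate TFAM on both templates, since excess inhibits and methylation may shift the optimum.

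Run a 15 to 20% urea gel for a short run-off, and expose it alongside spotted dilutions of your primer mix, correcting for the fraction of counts still in free ATP. Confirm the run-off length, divide moles of run-off by moles of DNA loaded, and compare slopes across three independent experiments. Unmethylated LSP can give several transcripts per template. Not every template is necessarily active, but if that control stays below one, titrate the trimer and try more POLRMT and TFB2M.

Unprimed starts are invisible, so this gives a lower bound. Lowering ATP helps the trimer compete. To start without the trimer, put your gamma-32P ATP directly into the reaction, around 10 µCi. LSP transcripts initiate with ATP and retain that label, so this also counts one per transcript, though you may need an overnight exposure. If the signal is too weak, order alpha-32P UTP and correct for the uridines per transcript.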